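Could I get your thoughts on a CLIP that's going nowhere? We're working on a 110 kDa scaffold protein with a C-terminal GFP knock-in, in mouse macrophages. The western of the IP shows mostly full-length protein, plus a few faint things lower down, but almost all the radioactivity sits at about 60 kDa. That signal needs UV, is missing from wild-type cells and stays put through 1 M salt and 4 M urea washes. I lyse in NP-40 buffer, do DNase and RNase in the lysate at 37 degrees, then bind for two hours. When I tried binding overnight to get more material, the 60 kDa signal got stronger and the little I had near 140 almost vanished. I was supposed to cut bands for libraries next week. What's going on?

My best bet is that your scaffold is being cleaved in the lysate, and a GFP-bearing fragment carries most of the label. Macrophages are rich in proteases, and overnight binding shifted signal from 140 to 60 kDa. A fragment that labels well can be faint on a western, so overlay the radioactivity on a long GFP exposure of the same membrane. Full-length protein may still bind RNA but label poorly.

I'd hold the libraries and run three conditions side by side:

- Repeat your current protocol as the reference.
- Limit proteolysis with fresh inhibitor cocktail plus 1 mM AEBSF, 10 µM E-64 and 1 µM pepstatin. Bind for 30 to 60 minutes at 4 degrees, and move both nuclease digestions onto the washed beads.
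- Lyse in 1% SDS, heat to 70 degrees for five minutes, and dilute tenfold before binding. Check that your GFP reagent still captures the protein.

If signal moves to 140 kDa, or the GFP fragment and its label fade together, use the cleanest condition and cut from 140 upward, even if it's faint. If the 60 kDa signal matches no GFP band and vanishes only with SDS, suspect a partner. If it survives everything, blot cells boiled directly in sample buffer to look for a pre-existing fragment or isoform, and fall back on mass spectrometry of an unlabeled IP. A no-UV IP can't settle this, since it undergoes the same cleavage.

A 60 kDa tagged fragment would also place an RNA contact within roughly the last 33 kDa of your scaffold.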